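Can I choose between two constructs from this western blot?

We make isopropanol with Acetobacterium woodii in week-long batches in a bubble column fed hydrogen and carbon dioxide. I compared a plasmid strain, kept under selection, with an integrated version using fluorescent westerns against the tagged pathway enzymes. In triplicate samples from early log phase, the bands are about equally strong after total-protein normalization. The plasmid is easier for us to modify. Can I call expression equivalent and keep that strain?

You can call it equivalent in early log phase, but your batches run far beyond that. By the time growth stops, a plasmid strain may have lost a good part of its pathway enzyme despite the antibiotic, while an integrated strain may hold steady or gain. No detector can see that in cells collected beforehand.

Plot density, pH and isopropanol for each strain in the column itself. Collect three independent cultures of each just as density flattens, before it declines, and keep the gas on. Use matching pH regimes and, if the markers allow, matching antibiotic exposure.

Run these lysates beside your early ones, within the blot's linear range, and normalize to total protein again. Compare the strains on the late signals. For each enzyme, also divide the late signal by the early one. A result clearly under one shows declining expression, which belongs in your decision and warrants checking for plasmid loss or deletions.

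There is little direct evidence for your particular setup, so compare end-of-batch isopropanol too, and follow the titers if the two rankings conflict.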